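A vascular biologist would naturally assume that whatever disappears under DAPT, a standard inhibitor of Notch signalling, depended on Notch. Yet when vessel-lining cells are stimulated with the channel activator Yoda1, DAPT can also reduce the calcium entering them. Responses that need calcium may shrink, and Notch collects too much credit.

Heart researchers face something similar. JNJ303 blocks a particular potassium current in mammals, and it lengthens the electrical pulse of zebrafish hearts, just as one would hope. But it barely touches the fish channel, so the delay probably comes from some other target.

In both cases the measurement adds up everything a drug does, while the label lists just one action. Now try a prediction in yeast.

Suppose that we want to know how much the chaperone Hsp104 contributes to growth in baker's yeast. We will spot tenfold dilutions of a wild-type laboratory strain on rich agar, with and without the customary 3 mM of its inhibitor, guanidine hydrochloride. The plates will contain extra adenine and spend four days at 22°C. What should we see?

Once again, a difference made by one drug is to be read as the work of one protein, and any other harm will inflate it. Guanidine corresponds to DAPT, Hsp104 to Notch, and colony growth to the shrinking response.

No analogy could tell us when that other harm appears. It is simply a fact about yeast that 3 mM guanidine, almost innocuous at 30°C, inhibits growth at about 22°C. Sterol synthesis may be involved, though this is unproven. Expect small or missing colonies, especially in the dilute spots, extra nutrients notwithstanding. They would not show that Hsp104 is needed.

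Before the experiment, spot the same dilutions on 0, 0.5, 1, 2 and 3 mM at 22°C, with duplicates at 30°C to check the plates. Take the highest dose that reliably yields separate colonies, and test whether it still cures a prion that relies on Hsp104. Then attribute slow growth to the chaperone only if deleting its gene has the same effect without the drug.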